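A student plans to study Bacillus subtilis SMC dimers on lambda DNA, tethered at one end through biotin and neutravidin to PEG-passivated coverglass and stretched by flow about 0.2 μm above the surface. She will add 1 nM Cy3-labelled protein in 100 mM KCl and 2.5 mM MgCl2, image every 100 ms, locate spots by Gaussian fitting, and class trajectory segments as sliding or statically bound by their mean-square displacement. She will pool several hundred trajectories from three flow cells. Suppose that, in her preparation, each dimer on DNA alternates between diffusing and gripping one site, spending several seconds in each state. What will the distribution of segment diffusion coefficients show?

I first wonder whether a motionless spot really means a dimer gripping DNA. With the DNA only 0.2 μm above the glass, the protein or the DNA beneath it could stick to a defect in the PEG. To create the slow population, though, sticking would have to be frequent and reverse every few seconds. On well-passivated glass I expect occasional, mostly long-lived adsorption, and here the dimers really do grip. Sticking might add a few segments, recognisable because they lose the DNA's transverse jitter and stay put when flow stops.

Next I ask what defines zero motion. A dye fixed to glass shows only localisation error, whereas a gripping dimer also rides on fluctuating DNA, especially near the free end. That error would not cancel against a glass-bound standard. However, the fluctuations are bounded, so their mean-square displacement soon plateaus, while that of sliding keeps growing. Excursions of roughly 0.1 μm give a plateau near 0.02 μm², whereas an illustrative sliding coefficient of 0.1 μm²/s gives 0.6 μm² in three seconds. Sliding would have to be about tenfold slower, or the DNA much slacker, for the two to become hard to separate.

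Could switching blur the states together? Several seconds provides dozens of frames per state, so segments can mostly fall within one dwell. Their estimates will be broad, and those straddling a switch will be intermediate, but that should only partly fill the valley.

I therefore expect two populations: a narrow peak near zero from gripping dimers, and a broader, right-skewed one at clearly positive coefficients from sliding dimers, with individual trajectories contributing to both. Fitting the mean-square displacement with a free intercept will absorb most of the jitter, leaving small positive and negative values around the static peak.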